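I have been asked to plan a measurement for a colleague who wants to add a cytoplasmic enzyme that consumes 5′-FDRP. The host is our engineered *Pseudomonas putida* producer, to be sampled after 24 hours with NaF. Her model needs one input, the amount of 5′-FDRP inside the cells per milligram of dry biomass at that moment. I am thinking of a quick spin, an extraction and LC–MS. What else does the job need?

If she wanted total production, I would need the supernatant, since these cultures hold most of their 5′-FDRP there and almost none turns up in extracts. But she wants only what is inside, and released product is no part of that pool. The pellet is the right fraction.

I should expect a tiny signal, remove the medium carefully, and spike spare pellets to measure recovery. If the peak is too small to quantify, I will give her the limit as an upper bound. I will extract the pellets as planned.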